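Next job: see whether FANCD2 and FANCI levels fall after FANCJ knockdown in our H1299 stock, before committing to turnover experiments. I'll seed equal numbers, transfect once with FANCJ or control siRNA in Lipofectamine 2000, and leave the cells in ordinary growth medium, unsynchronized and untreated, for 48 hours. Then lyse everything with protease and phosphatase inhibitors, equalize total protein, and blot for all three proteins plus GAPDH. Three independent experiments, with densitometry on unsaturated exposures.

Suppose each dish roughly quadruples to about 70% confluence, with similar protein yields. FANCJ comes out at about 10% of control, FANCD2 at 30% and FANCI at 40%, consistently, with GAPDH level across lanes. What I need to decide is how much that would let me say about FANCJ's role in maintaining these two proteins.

My first question is whether I'd be comparing the same kinds of cells. FANCD2 and FANCI expression is linked to proliferation, so an arrest after FANCJ depletion could lower both in a bulk lysate, and GAPDH wouldn't reveal it. But to lose 60–70% that way, I'd need a large shift into a state with very little of either protein. Both sets of dishes have roughly quadrupled, reached the same subconfluent density and yielded similar protein. That argues strongly against sustained arrest or substantial cell loss. A late or modest phase shift remains possible, but these proteins are present throughout the cycle, so it is unlikely to explain such a fall.

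The other difference is the siRNA sequence. The control accounts for lipid exposure and transfection, but not for off-target silencing specific to the FANCJ duplex, which would recur in all three experiments. FANCD2 and FANCI also support each other's stability, so their joint decline isn't two independent confirmations. Even so, an off-target effect would have to hit this particular pair hard, whereas a connection with FANCJ, a partner in the same repair pathway, is biologically reasonable. I regard it as the less likely explanation, and a second siRNA or resistant FANCJ rescue would check it.

I would take the result as good evidence that FANCJ is needed to maintain normal FANCD2 and FANCI levels in our untreated H1299 cells, with 90% depletion reducing them by about 70% and 60%. It wouldn't yet show that FANCJ stabilizes them or acts directly, because reduced synthesis gives the same blot, and FANCI could be falling secondarily to FANCD2. That is enough to go ahead with turnover experiments. I'd run a cycloheximide chase and proteasome inhibition, measure both transcripts, and include the second siRNA in that work.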